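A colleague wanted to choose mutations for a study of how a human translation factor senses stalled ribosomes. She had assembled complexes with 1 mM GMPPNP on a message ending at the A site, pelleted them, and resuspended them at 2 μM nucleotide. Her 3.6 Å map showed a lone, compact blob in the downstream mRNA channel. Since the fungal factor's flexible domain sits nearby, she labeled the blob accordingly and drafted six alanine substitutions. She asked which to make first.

The review advised holding the primer order, because every substitution assumes that the blob is protein. Her short message vacates a surface suited to binding nucleotides, and that surface was exposed to 1 mM GMPPNP. The nominal 500-fold dilution does not exclude it. Carrying over just 3% of the final volume would add 30 μM, and bound nucleotide might leave slowly.

She should compare the blob with a nucleotide elsewhere in the map. If it is similar in size and unconnected, she should fit GMPPNP first, even with the factor's own pocket filled, seeking a stacked base and phosphates near basic residues or magnesium. Other additives and ions should then be compared by refining in one half-map and checking in the other. Such retention is only tentatively documented, so omitting or replacing the analog is the direct test.

A convincing fit should be reported as a probable reconstitution artifact and would justify none of the mutants. Protein would take priority if the density proved domain-sized or attached to the factor, and borrowing the fungal assignment would still require that domain to be conserved.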